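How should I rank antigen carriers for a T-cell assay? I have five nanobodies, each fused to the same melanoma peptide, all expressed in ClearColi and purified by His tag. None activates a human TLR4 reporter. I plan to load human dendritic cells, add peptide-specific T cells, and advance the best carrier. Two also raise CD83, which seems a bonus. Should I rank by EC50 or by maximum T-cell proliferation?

Either ranking could reward the dirtiest preparation. TLR4-negative ClearColi protein can carry other stimulants, probably lipoproteins, that mature dendritic cells and thereby boost proliferation.

Put all five through polymyxin B cleanup first. Bring each to 1 mg/ml in phosphate-buffered 150 mM NaCl, pH 7.4, and save some untreated. Add 200 µl of resin per milligram, prewashed twice with endotoxin-free PBS, and tumble for 8 hours at room temperature. Discard the beads, filter-sterilize and measure the protein again. Support for these conditions is narrow, so confirm on a small scale that each fusion survives.

Next, run concentration-matched dilutions from before and after treatment for 24 hours on THP-1 NF-κB reporters supplemented with TLR4, MD2 and CD14. Include buffer, ultrapure LPS and Pam3CSK4. Don't substitute a low-CD14 line because it detects Pam3CSK4 nicely, as it may hardly notice your contaminants. Anything above buffer at your loading dose needs fresh resin or mammalian expression.

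Then rank by EC50 for delivery potency, reporting the maximum too. Believe the CD83 bonus only if it holds against an identically handled empty-vector preparation.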